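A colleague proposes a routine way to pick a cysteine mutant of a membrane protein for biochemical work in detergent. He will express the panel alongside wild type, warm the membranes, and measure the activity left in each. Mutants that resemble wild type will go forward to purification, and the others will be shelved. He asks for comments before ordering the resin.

Your shortlist could exclude the very mutant you want. With human CB2, serine at the palmitoylated tail cysteine passes in membranes yet severely destabilizes receptor purified in Façade-TEG with cholesteryl hemisuccinate. A nearby substitution looks worse in membranes but costs little after purification. How widely this applies is unsettled, so let your own final detergent decide.

I suggest purifying wild type and every candidate, apparent losers included. Heat them, transfer aliquots to ice, and compare remaining activity divided by starting activity. Order enough resin for the whole panel.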